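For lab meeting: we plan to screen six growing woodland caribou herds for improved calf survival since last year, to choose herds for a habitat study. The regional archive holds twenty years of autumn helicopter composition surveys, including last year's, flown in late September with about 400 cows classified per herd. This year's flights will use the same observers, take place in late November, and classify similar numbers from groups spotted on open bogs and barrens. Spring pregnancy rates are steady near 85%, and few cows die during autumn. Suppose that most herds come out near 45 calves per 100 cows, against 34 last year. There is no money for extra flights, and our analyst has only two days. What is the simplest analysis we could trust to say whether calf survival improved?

Can I simply test 45 against 34? Only if the ratio means the same thing in both years. Observers and sample sizes match, steady pregnancy argues against more births, and low cow mortality rules out a denominator shrunk by deaths. But the flights are two months later.

Doesn't that make the comparison conservative? Calves keep dying, so the true ratio should fall by November. That helps only if the animals seen represent the herd equally well in both months.

Do they? Late September is around the rut, when cows with and without calves mix in breeding groups. Afterward they regroup and shift habitat. If cows with calves are then likelier to be in visible groups on open ground, the ratio could rise without better survival. Larger calves could also be mistaken for adults, pushing it down. I can't establish the net bias from these facts.

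Wouldn't agreement among six herds reassure me? It would about sampling noise, but all six share the date change. Twenty years of September counts could likewise look perfectly consistent while saying nothing about November.

What can I check for free? The archive covers autumn, so it may include late flights. Where a herd was surveyed in both September and November of one year, the true ratio could hardly have risen, so a consistent increase would expose survey bias. Unpaired late surveys would give weaker evidence.

I would therefore spend day one estimating the November minus September difference from the archive, preferring those pairs. On day two, I would subtract it from each herd's change, with intervals including both surveys' sampling error and the variability of that difference. I would call survival improved only where the interval stays above zero.

I expect the date could explain some or all of the rise, though I am unsure how much. If the archive lacks late surveys, I would report that improvement cannot be established and would not choose herds on it.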